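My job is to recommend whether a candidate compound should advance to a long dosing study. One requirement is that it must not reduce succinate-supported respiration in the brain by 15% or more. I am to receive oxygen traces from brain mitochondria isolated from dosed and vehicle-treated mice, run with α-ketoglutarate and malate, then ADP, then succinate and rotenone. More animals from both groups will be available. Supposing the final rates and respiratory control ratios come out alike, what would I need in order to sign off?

The usual approach would be to compare the plateaus after rotenone, see no difference and pass the compound. Its flaw is the assumption that rotenone cancels the influence of the earlier substrates. In mouse brain mitochondria, succinate respiration after α-ketoglutarate and malate runs roughly 40% or more below its level after glutamate and malate, and a group difference of about a fifth can disappear. A loss that size would fail our requirement, so I could be passing a compound that I ought to stop.

The suppression might come from oxaloacetate inhibiting succinate dehydrogenase or from α-ketoglutarate competing for succinate uptake. I cannot calculate my way around it, since scaling both groups by one factor leaves their relative difference untouched. Similar respiratory control ratios would not reassure me either, as the phosphorylating and non-phosphorylating rates can sink together.

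This is what I need to do.

1. I will report the supplied traces as succinate respiration in the presence of α-ketoglutarate and malate, without using them to claim equal capacity.
2. I will request fresh brain mitochondria from dosed and vehicle-treated animals, prepared side by side.
3. I will start each run with 10 mM glutamate and 2 mM malate, with no α-ketoglutarate in the chamber.
4. For the continuation, I will opt for EGTA-free medium, add 2 mM ADP and 10 mM pyruvate, and record the complex I-linked rate.
5. I will add 10 mM succinate followed by 1.5 µM rotenone and record the plateau.
6. I will compare absolute rates per milligram of protein, with the control ratios alongside, and calculate the percentage loss as 100 × (1 − dosed rate/vehicle rate), with a confidence interval across animals.

If anyone wants α-ketoglutarate oxidation assessed, it gets a separate run. I will sign off on this requirement only if the glutamate/malate runs exclude a loss of 15% or more.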